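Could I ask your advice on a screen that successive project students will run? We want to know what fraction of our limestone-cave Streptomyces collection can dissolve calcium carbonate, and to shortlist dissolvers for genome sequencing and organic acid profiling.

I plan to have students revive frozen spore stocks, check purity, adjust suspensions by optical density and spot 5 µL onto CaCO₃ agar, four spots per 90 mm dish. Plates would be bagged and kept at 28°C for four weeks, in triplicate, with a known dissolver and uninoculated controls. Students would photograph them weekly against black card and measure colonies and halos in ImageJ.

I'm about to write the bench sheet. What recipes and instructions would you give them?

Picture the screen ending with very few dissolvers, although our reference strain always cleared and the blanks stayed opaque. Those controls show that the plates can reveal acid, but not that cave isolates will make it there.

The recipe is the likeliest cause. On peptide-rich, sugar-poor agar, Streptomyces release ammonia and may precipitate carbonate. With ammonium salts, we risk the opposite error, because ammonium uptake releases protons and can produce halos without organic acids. A minimal base with little nitrogen should limit both problems. We would naturally add glucose to feed acid production, but if every plate contains it, how would we learn whether it suits strains from so poor a habitat? Good growth and matching triplicates would not tell us.

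The direction of its effect has been observed experimentally and could not be predicted from the chemistry. Glucose promotes clearing on dilute nutrient agar, yet on minimal agar it can suppress most cave dissolvers, and sugar-free minimal plates reveal the most. The reason is unknown, and the pattern may not hold for every cave, so we should test both conditions.

Our main plate should contain, per litre, 10 g agar, 2 g CaCO₃, 0.5 g each of L-asparagine and K₂HPO₄, 0.2 g MgSO₄·7H₂O and 10 mg FeSO₄·7H₂O, with "add no sugar" written on the sheet. Students should run every isolate on this and on a twin with 5 g/l glucose, otherwise following your workflow. We would report each medium separately and shortlist consistent dissolvers from either.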